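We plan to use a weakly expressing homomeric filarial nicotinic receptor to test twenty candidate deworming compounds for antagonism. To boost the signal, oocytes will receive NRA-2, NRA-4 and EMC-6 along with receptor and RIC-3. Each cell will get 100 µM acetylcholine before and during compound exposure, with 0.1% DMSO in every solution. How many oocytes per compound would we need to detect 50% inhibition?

Solvent effects are what people usually ask about, but your DMSO is constant across both responses.

The number depends on signal relative to noise, and your signal depends on an assumption that several aids to expression will do better than one. Factors serving the same assembly process can instead work against each other when overproduced. An incomplete set may interfere with assembly, or the added RNA may overload translation; neither explanation is proven.

For a receptor like yours, one helper added to RIC-3 can give tens of nanoamperes, whereas these three together can leave a smaller, unreliable response. Halving such a response may be indistinguishable from noise. You would use many more cells, miss real antagonists, or decide that the receptor is unusable even with help.

Settle the injection before the sample size. These proteins aren't additive, and a poor showing by the trio wouldn't disqualify any of them. Compare receptor plus RIC-3 against that baseline with NRA-2, NRA-4 or EMC-6 added individually, treating the NRA partners as separate candidates. Use 12.5 ng of each cRNA in 50 nL, record 12 to 15 oocytes per group on matching days through at least day three, and confirm the best in another batch. Then try further helpers one at a time, carrying a combination into the screen only if it outperforms the best single addition. With that recipe fixed, measure the variation between paired acetylcholine responses in vehicle, and calculate your oocyte number from it.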